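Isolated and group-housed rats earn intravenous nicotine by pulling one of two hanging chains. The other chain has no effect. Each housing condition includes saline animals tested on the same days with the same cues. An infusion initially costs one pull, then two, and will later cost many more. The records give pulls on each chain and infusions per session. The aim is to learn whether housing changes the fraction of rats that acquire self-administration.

A rat splitting R pulls evenly at price F earns about R/(2F) infusions. With F small, that may suffice. As F grows, wasted pulls become costly, so preference may emerge. Dropping indiscriminate rats early can therefore inflate group differences.

Undrugged rats also pull, so define substantial intake as exceeding the matching saline mean's upper 95% confidence limit. Advance all such rats, counting those first reaching 2:1 active to inactive in a preset escalation window as late acquirers.

This explanation is plausible but little tested. Compare results with and without them.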